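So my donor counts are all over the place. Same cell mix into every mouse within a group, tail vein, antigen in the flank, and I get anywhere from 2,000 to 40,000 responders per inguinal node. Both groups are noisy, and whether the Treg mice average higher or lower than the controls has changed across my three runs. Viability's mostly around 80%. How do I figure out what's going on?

A twentyfold spread from one mix is probably technical, and it could easily flip your group averages. I'd check these in order:

1. Tail vein delivery is the likeliest cause. Warm the mice, filter the cells, remix before loading each syringe and record any resistance or blebbing. At 80% viability, DNA from dead cells can cause clumping, so a DNase treatment and wash may help.
2. Flank drainage varies between inguinal, axillary and brachial nodes. Inject a fixed volume at the same landmark and pool those nodes, or use the tail base and take both inguinals.
3. Recovery may be uneven. Dissociate nodes completely, minimize washes and use counting beads.

To separate these, give five or six mice responders and antigen, then count the spleen and each node separately around day three. Low donors everywhere implicates the transfer. A poor inguinal node with a rich axillary or brachial node implicates drainage. Steady donor frequencies with erratic totals suggest processing, which you can check in your existing files today.

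If the noise persists, mix in congenically distinct polyclonal cells and report responders relative to them, which corrects for delivery and recovery, though not drainage. For the next comparison, alternate injections between groups, set exclusion rules beforehand and analyse log counts with run as a blocking factor. Keep harvest timing identical between runs and include the spleen, since antigen-specific Tregs may slow exit from the node as well as division, raising or lowering node counts depending on the day.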